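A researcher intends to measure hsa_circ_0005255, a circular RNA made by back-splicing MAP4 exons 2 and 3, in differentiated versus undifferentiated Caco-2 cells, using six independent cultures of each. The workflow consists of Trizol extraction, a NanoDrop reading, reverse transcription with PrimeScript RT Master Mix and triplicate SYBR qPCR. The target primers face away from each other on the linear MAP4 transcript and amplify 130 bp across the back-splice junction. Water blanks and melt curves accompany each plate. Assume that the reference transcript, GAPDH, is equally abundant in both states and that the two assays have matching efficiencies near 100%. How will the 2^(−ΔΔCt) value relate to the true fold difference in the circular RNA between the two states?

The workflow has no DNase step, and Trizol extracts can carry some genomic DNA, which raises the question of whether that DNA could be counted as circular RNA. For this to happen, the target primers would have to face each other on the chromosome. They face away from each other there, just as they do on linear MAP4 mRNA. Only back-splicing, which joins the end of exon 3 to the start of exon 2, brings them into a convergent arrangement. That junction is absent from the normal gene, so carried-over DNA will not yield the 130 bp product, and the melt curves provide a check for unrelated products.

The PrimeScript mix includes random hexamers, so the circle will be reverse transcribed despite lacking a poly(A) tail. With GAPDH stable and both efficiencies near 100%, each cycle of ΔΔCt corresponds to a twofold difference. The 2^(−ΔΔCt) value should therefore match the true fold difference within ordinary culture and pipetting variation. With undifferentiated cells as the calibrator, a value above 1 means more circular RNA after differentiation.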